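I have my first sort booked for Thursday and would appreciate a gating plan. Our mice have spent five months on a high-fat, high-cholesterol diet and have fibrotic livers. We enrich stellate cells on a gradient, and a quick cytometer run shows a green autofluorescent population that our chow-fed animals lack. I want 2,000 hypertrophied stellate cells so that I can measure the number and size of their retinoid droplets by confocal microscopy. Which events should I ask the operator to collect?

Best answer: Ask for green-bright events with medium side scatter, and leave out the top of the cloud. Although high granularity sounds like a promise of plentiful droplets, most of those cells arrive in the tube opaque, with fluorescence spread through the cytoplasm. Rerunning them will not warn you, because they are still green. Whether sorting damages them is unproven, but they have no distinct droplets for you to measure.

Have the operator use the 100 µm nozzle at roughly 25 psi, gate away debris on log forward and side scatter, and discard doublets. If the cell cloud is ambiguous, identify it in a spare aliquot with SYTO16.

Next, put log green (488 nm excitation, emission near 513/26) against linear side scatter. The linear setting matters because it opens up the medium and high regions. Scatter from the 561 nm laser is preferable, as it avoids any droplet fluorescence excited at 488 nm, though the size of that benefit is unmeasured. Your green floor should clear both the chow-fed sample and the dim events.

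Bring a microscope into the session. Take trial collections from the medium and high regions, and examine 100–200 cells from each in phase contrast and green fluorescence. Tally intact, opaque and non-fluorescent cells, calling a cell intact only when its signal stays inside separate droplets. Draw the ceiling where opaque cells take over, and try moving it down if the medium region still holds too many. Don't borrow channel numbers, which are specific to each instrument. Support for this gate comes from a single diet model and sorter, and preparations vary widely.

Even a good gate gives only about half intact cells. Divide your target by the intact fraction times your measured recovery. If those were 0.5 and 0.8, you would need at least 2,000/(0.5 × 0.8) = 5,000 events.

Finally, recheck the product, pick visibly intact cells and image on Thursday itself, since the opaque share grows in culture.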